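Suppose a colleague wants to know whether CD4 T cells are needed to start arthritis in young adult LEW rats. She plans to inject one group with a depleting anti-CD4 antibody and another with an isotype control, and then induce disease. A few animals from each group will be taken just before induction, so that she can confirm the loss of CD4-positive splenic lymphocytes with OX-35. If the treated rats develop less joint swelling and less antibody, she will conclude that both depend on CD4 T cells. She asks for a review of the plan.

The plan assumes that the antibody will spare B cells. In these rats, most splenic marginal zone (MZ) B cells carry surface CD4, and nearly half stain as brightly as CD4 T cells. She should expect the treatment to affect them too, although that is predicted from staining and has yet to be shown in treated animals. Her readout would miss such a loss, since it pools T cells and MZ B cells as CD4-positive lymphocytes.

The most important change is to count B-cell subsets in the animals she already intends to sample.

1. Stain unseparated splenocytes from an untreated rat for CD4, CD45RA, HIS57 and TCR, with an isotype control for CD4. Exclude doublets, so that a B cell stuck to a T cell is not read as one cell. Gate MZ cells as CD45RA-positive and HIS57-positive, and compare their CD4 staining with that of T cells.

2. Just before induction, count the total viable cells in each treated and control spleen. Stain for MZ cells, which are IgM-high and IgD-low, and follicular cells, which are IgD-high with less IgM. Leave CD4 out of any dump channel.

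3. Multiply each subset's fraction of viable cells by the spleen total. Percentages alone will mislead, because removing T cells raises the share of whatever remains.

4. For each subset, divide the mean count in treated rats by the mean in controls. An MZ ratio well below the follicular ratio indicates selective loss.

5. Assess T-cell depletion among cells positive for CD3 or TCR, again as absolute counts.

If both B-cell subsets are preserved, loss of these cells is not a competing explanation for milder disease. If MZ cells fall, she should report the outcome as an effect of anti-CD4 treatment that reduced both T cells and MZ B cells, without assigning it to T cells alone.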